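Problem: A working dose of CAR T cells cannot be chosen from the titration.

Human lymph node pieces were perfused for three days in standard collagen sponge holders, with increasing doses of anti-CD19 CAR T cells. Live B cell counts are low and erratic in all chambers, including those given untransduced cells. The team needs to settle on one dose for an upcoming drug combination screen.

Most people first add replicates or widen the dose range, but neither stops lymphocytes from washing out through sponges or surviving poorly there. Repeat the titration with the pieces set in 0.5% agarose instead, and maintain perfusion. Add T cells to the medium after one day without opening the gel. Small pores notwithstanding, enough arrive to reduce B cells two days later. Choose the dose by depletion relative to matched untransduced controls. Because supporting data are sparse, first verify that embedded controls shed fewer cells and remain more viable.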